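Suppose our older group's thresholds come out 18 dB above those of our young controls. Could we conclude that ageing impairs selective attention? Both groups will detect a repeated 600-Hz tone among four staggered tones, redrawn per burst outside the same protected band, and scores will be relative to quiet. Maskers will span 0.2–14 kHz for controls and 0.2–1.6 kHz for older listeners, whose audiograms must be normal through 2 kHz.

Best answer. Most reviewers would ask about hearing loss, but your older listeners must have normal audiograms across everything they will hear.

The trouble is that one group gets its distractors spread out and the other gets them bunched near the target. Bunching can make a target much harder to pick out in anyone, probably through confusion with its neighbours. Here it goes together with age, and pushes the older scores upward. Subtracting a few decibels for density would leave a large remainder that looked like an attentional deficit.

So you couldn't conclude that. Limiting a sparse random masker to three octaves around the signal can itself add roughly 20 dB, protected band notwithstanding, which could account for your whole difference. The figure is too approximate to subtract as a correction.

Give both groups the 0.2–1.6 kHz masker, and base the age comparison on that. Interleave both ranges in the controls to measure the stimulus effect, with 20 dB more headroom for the narrow one. In everyone, also run tones within a third of an octave of the signal, matched in count, level and timing, since narrow-range thresholds should lie near that reference.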